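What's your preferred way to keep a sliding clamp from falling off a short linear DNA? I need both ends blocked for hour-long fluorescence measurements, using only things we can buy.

I'd put a biotin at each end and cap both with streptavidin. It is large enough to retain PCNA or the bacterial beta clamp, and stays bound well beyond an hour.

Buy HPLC-purified oligos and add the annealed DNA to at least a tenfold excess of tetramer over biotin, for example 50 nM DNA into 1 µM streptavidin. The excess limits circles and chains. After 15 minutes, check for one dominant shifted band on a native gel. Commercial monovalent streptavidin is worth the extra cost if you see a ladder or need concentrated DNA.

Cap first, then load the clamp with its loader and ATP. Leave a recessed 3′ end for loading, with at least 30 bp of duplex and about 20 to 30 nucleotides of single strand. Keep dyes away from the caps, since nearby protein can change their brightness, and compare with an uncapped control to confirm that the signal reflects trapping.

If you need distinct ends, such as for surface tethering, use biotin at one and digoxigenin with an anti-digoxigenin antibody at the other. Keep the antibody in solution because it dissociates faster.

Should the signal still decay, remember that clamps can open spontaneously and that loaders can unload them. Check bleaching first, then remove the loader or deplete ATP with hexokinase and glucose after loading.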